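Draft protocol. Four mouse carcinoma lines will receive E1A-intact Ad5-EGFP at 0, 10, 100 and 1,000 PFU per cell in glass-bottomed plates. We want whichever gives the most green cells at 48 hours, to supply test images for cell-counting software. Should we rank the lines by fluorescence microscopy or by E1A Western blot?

Comments. Autofluorescence is the obvious worry, but your zero-dose wells already measure it.

Rejecting lines for lacking a downstream signal can be risky. It misleads when the signal demands more than the activity you want, so that real positives fall short of it. In immune studies with this virus, a dark mouse line may still express E1A, raise MHC I and CD80, and respond in animals, which is why E1A decides there.

Your software, however, needs green cells. No extra step separates what you want from what you measure, and a dark line is a true negative. Use microscopy.

1. Image all lines at 48 hours with identical settings.
2. Set each line's threshold from its uninfected wells.
3. Count green cells at each dose.
4. Take the line and dose with the highest count.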